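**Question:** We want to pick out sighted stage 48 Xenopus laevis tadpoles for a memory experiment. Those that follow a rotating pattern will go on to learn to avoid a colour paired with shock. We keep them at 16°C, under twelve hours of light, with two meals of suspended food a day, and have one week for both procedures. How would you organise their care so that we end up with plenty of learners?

**Best answer:** Start with your entrance test, which demands a performance on top of the ability you're selecting for. Filters like that throw away able candidates that happen not to perform. Immunologists lose useful tumour-killing receptors by keeping only those that make T cells multiply, possibly because multiplication needs stimulation that killing doesn't.

Your performance is swimming round the dish, without which there's no direction to score. Well-fed tadpoles often don't bother, so on your usual meals you would probably reject many that see perfectly well. Unfortunately, hungry ones fail at avoidance learning. Both observations come from hands-on experience, with no measured effect size, but they mean that your two procedures need opposite feeding states.

Withhold food for about 24 hours before the pattern test only, trying this on a small batch first to see that most swim and stay healthy. For example, finish Monday's morning meal, move everyone into clean medium, and test at that hour on Tuesday with no feeds in between. Resume meals straight afterwards, and allow a day or two of recovery, which is sensible though untested. On Thursday, feed directly before training, and leave food in each arena for the whole session.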